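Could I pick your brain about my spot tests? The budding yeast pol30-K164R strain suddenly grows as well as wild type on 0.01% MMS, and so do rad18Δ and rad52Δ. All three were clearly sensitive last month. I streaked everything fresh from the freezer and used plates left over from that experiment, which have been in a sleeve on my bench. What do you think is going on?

The MMS in your plates has almost certainly gone off. It hydrolyses in agar, and a month at room temperature is plenty to lose an effective dose. The giveaway is rad52Δ, which should be very sick on 0.01%, and three strains fresh from the freezer won't all have acquired resistance together.

I'd repeat it like this:

- Cool the YPD agar to about 55°C before adding MMS, since heat speeds its breakdown. For 0.01%, add 50 µl per 500 ml in the fume hood and mix well.
- Pour 0.005% and 0.02% plates too, plus drug-free controls, because your mutants differ in sensitivity.
- Use the plates within a day or so, and pour new ones for each experiment.
- Adjust cultures to an OD600 of about 0.5, spot 3 to 5 µl of tenfold dilutions, and photograph after two and three days at 30°C.

Spot the same dilutions on one leftover plate. If the mutants grow there but die on the fresh plates, you have your answer.

Should rad52Δ also grow on fresh plates, suspect the MMS bottle, especially if it is old or has taken up moisture, and try another. You can check the strains independently with about 20 to 40 J/m² of UV, followed by incubation in the dark, which should clearly hit rad18Δ and pol30-K164R. Keep rad52Δ on every MMS plate in future, as it has just saved you from believing a false result.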